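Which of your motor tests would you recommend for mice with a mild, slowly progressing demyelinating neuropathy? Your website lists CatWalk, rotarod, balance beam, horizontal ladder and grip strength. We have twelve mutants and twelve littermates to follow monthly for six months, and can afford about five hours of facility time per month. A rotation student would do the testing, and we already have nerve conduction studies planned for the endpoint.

I would use the balance beam as your primary test and add grip strength. Hindpaw slips on a narrow beam are sensitive to mild sensory and distal motor deficits, grip strength tracks weakness, and a student can learn both quickly.

Use an 80 to 100 cm run on flat 12 mm and 6 mm beams, with two filmed crossings on each. Allow about three hours for 24 mice, and score slips and crossing time later, outside facility time. Also classify each crossing as walk, crawl or fail and track the fraction walked, since impaired mice sometimes crawl as fast as others walk. This varies between lines, so compare crawled and walked times in yours. Grip strength takes about 90 minutes for three pulls each with forelimbs and all four limbs. Weigh the mice each time, and budget two or three extra beam training sessions before baseline.

The horizontal ladder with irregular rungs is the best substitute if both genotypes hug the beam or find it too easy. Rotarod often misses mild neuropathy, and repeated practice can mask decline. CatWalk can detect subtle gait changes but would consume most of your monthly allowance, so use it once before nerve conduction if you can spare the time.

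Keep the student blind to genotype, test at the same time of day, and analyze the trajectories with a mixed model. Since the rotation may end before the study does, arrange an overlap with the next tester, because grip readings depend heavily on the operator.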